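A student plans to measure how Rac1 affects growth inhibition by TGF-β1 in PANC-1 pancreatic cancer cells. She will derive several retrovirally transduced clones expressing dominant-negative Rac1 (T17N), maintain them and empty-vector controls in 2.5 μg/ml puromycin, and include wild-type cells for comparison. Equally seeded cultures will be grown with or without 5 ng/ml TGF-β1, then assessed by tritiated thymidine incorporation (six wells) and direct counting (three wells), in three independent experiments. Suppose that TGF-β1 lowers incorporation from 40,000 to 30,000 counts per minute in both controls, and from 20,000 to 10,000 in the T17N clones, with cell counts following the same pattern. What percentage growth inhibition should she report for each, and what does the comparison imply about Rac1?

Growth inhibition is calculated against each line's own untreated value. For wild-type and empty-vector cells, it is (40,000 − 30,000)/40,000, or 25%. For the T17N clones, it is (20,000 − 10,000)/20,000, or 50%. The obvious reading is that blocking Rac1 makes the cells more responsive to growth inhibition by TGF-β1.

The feature that could undo this is the lower baseline of the clones. Every line loses 10,000 counts per minute, so one might argue that TGF-β1 does the same thing throughout and only the denominator has changed. However, incorporation reflects how many cells are making DNA, and TGF-β1 acts by restraining a fraction of those cells. There is no reason for it to subtract a fixed number of counts however many are cycling. If the clones had unchanged sensitivity, they should fall by 25%, from 20,000 to 15,000. They fall to 10,000, so the proportional response really is greater.

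The design also covers the likely technical explanations. Altered thymidine uptake could change incorporation without changing proliferation, but direct counts show the same pattern. Empty-vector cells kept in puromycin behave like wild-type cells, so transduction and selection do not account for the difference. Agreement among several clones makes an integration-site effect or a single unusual clone unlikely.

The straightforward reading therefore holds. She should report 25% inhibition for both controls and 50% for the T17N clones, with variation across the three independent experiments, and state separately that T17N halves basal incorporation. The results imply that Rac1 activity both supports basal proliferation and opposes growth inhibition by TGF-β1 in PANC-1 cells.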